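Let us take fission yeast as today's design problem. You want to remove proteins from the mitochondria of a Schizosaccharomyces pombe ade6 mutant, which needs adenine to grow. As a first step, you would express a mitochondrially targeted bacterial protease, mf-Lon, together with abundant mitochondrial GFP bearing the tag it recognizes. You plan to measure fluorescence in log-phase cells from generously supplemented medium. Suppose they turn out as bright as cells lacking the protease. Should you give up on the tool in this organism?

That result would be too little to go on, and the reason comes from budding yeast. In the adenine-requiring strain W303 ade2-1, mitochondrial mf-Lon visibly removes overexpressed, tagged GFP only when adenine runs low. Log-phase cells stay bright with every component in working order. Move them to 0–2 mg/L adenine, and the signal falls within two to three hours.

Whether a fission yeast ade6 mutant behaves that way is unsettled. If it does, your generous medium would lead you to discard a usable tool. So make adenine a variable in your first experiment.

First, grow the tagged reporter strain with and without mf-Lon in high adenine. Second, wash each culture and divide it between minimal media containing 50 and 2 mg/L adenine. Keep the glucose equal, so that you are changing one nutrient. Third, incubate all four flasks for about four hours. Fourth, measure mitochondrial GFP with identical settings and subtract background. Finally, at each adenine level, divide the signal with protease by the signal without it. You need that matched denominator because starvation can change brightness by itself.

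Now read your two ratios. If only the low-adenine ratio is well below one, adopt a timed shift. Your starting recipe is the one from W303: grow with 50 mg/L adenine to OD600 1.2–1.5, wash, and resuspend at about OD600 3 in minimal medium with 1% glucose and 0–2 mg/L adenine.

If both ratios are low, the protease works, but high adenine gives you no off state. Build later experiments around protease-free controls and controls carrying the protease without a tagged target.

If both stay near one, confirm the genotype, protease expression and tag. Only then try longer withdrawal or more protease.

Keep the strains, then, and set up those four flasks.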